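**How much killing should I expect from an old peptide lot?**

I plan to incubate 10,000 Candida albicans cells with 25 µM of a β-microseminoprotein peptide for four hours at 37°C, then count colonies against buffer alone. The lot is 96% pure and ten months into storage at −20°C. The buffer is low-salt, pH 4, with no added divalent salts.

**Best answer**

Your recipe specifies what is in the buffer, but says nothing of what arrives attached to the peptide. A molecule that binds an inhibitor can carry it into a clean solution, and seem dead while perfectly intact.

Calcium inhibits these peptides, and traces of it probably explain why they can lose activity in the freezer, even when tested at pH 4 with none added. So you may see little or no killing from a usable lot. The rate of loss is unknown, so I can't give you a percentage.

EDTA can restore that killing, and you should try it before calling the lot inactive. Add replicate tubes of 25 µM peptide premixed with 25 µM EDTA, and tubes of 25 µM EDTA alone, matching volume and pH. Since the chelator can itself inhibit fungi, calculate killing by the mixture against the EDTA-only count.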